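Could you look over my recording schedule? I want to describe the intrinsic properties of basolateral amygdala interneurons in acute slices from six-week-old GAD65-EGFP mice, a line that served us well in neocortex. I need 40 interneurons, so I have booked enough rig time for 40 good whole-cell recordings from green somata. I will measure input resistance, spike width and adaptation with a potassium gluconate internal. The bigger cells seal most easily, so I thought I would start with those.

Book time for about 60 recordings, and identify every cell afterward. Despite your experience in neocortex, expect around a third of the green cells here to be principal neurons. Averaging everything would drag your measurements toward theirs.

First, stain sections from several mice for CaMKII and interneuron markers, preferably backed by Slc17a7 and Gad1 in situ hybridization. My estimate has only modest support, so replace it with your own p, the proportion of examined green cells carrying the excitatory marker. You will need at least 40/(1 − p) recordings, plus spares for failed fills.

Most importantly, add biocytin to your internal and recover each neuron. Densely spiny, pyramidal-like dendrites with CaMKII staining indicate a principal cell. Sparsely spiny dendrites with VGAT-positive boutons indicate an interneuron.

Sample across soma sizes. Your big cells deserve suspicion, but neither size nor firing settles the matter, because CCK basket cells are also large and have fairly broad spikes.

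Finally, present principal and unresolved cells apart from confirmed interneurons, compare your principal fraction with p, and rerun the analysis with unresolved cells added.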